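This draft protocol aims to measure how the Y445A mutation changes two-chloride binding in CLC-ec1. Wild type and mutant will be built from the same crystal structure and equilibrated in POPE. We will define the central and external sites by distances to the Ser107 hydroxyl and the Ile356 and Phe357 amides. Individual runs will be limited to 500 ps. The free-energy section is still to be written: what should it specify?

Two of the groups defining these sites are backbone amides, each carrying a side chain that may rotate more slowly than the runs can follow. Whenever a rare rearrangement alters a binding site, two calculations can differ simply because they caught different amounts of it.

In wild type, χ1 of Phe357 does this, and leaving it uncontrolled can remove the doubly occupied minimum. A damaging mutation could then look harmless, because the reference has already lost its well. The mutant's own rotamer preferences can't be assumed.

Although the Phe357 ring makes no contact with chloride, it controls the map by way of its amide. Specify the following for both proteins.

1. Plot the side-chain torsions of all site-lining residues in pilot windows, noting rare flips and shifts with occupancy.
2. Umbrella-sample each ion's axial position at 0.5 Å intervals with 20 kcal/mol/Å² springs, once with Phe357 χ1 restrained near −160° and once near −70°. Include any other rotamers that the pilots reveal.
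3. Run WHAM separately for each, and compare well depths between proteins within the same rotamer.
4. Calculate χ1 profiles with zero, one and two ions fixed in the sites, starting from each rotamer, to see whether the mutation also changes which one is preferred.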